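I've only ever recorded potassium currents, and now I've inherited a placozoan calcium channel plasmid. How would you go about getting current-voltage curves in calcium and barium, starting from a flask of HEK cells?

I'd transfect at about 70% confluence, using roughly 1 µg of channel, 0.5 µg each of beta and alpha2delta subunits, and 0.2 µg of GFP per 35 mm dish. Sequence the plasmid first, since these clones rearrange easily, and omit the auxiliary subunits if it's a CaV3. After a night at 37 °C, give the cells two days at 28 to 30 °C, then replate sparsely a few hours before patching.

For the bath, use (in mM) 10 CaCl2 or BaCl2, 140 TEA-Cl and 10 HEPES, pH 7.4. Fill 2 to 4 megohm pipettes with 120 CsCl, 10 EGTA, 10 HEPES, 4 MgATP and 0.3 GTP, pH 7.2. Avoid bath sulfate and phosphate, which precipitate barium.

Hold at -100 mV, compensate series resistance by 70%, and let the current settle for a few minutes. Apply 150 ms steps from -90 to +60 in 10 mV increments every 10 s, with P/4 subtraction.

If it's Trichoplax CaV2, barium currents shrink with each pulse despite long rests, distorting the curve. Prevent this with 50 ms at -200 mV immediately before every step, in both ions. Start with 30 s between sweeps, subtract leak offline, watch the seal, and check that repeated steps to +10 stay constant.

Record calcium, barium, then calcium again to expose rundown, using an agar bridge, and plot peak pA/pF against voltage.

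Expect tens to hundreds of picoamps, sometimes nanoamps, with the barium curve often shifted negative. If you see nothing, try 20 mM barium, holding at -120, and a mammalian channel as a positive control.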